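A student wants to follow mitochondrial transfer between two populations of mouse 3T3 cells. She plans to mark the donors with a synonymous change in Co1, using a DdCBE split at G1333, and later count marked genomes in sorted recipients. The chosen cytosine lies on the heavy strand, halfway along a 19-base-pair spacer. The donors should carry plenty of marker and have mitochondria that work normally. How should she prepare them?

**1. The usual approach assigns the halves arbitrarily, expresses them strongly and reads only the target, so it can give a weak marker on damaged genomes. How do these faults arise?**

The two arrangements edit unequally, possibly reflecting how the rebuilt deaminase sits against the helix. A central cytosine is edited better with G1333-C on the TALE bound to the opposite strand. Separately, strong expression from two plasmids produces edits around the mitochondrial genome at several to roughly fifteen times background. The marker may be silent while its companions are harmful, and sequencing only the marker will not reveal them.

**2. What should she build, and how should she choose among the constructs?**

Her target is on the heavy strand, so G1333-C belongs on the light-strand TALE and G1333-N on the heavy-strand TALE. She should transfect this pair and its reverse, sequence the site after a week and retain the better one.

She should then connect its monomers with T2A and place the 3′K19 hammerhead ribozyme between the stop codon and polyadenylation signal. In a transient transfection, either measure brings average stray editing to about one and a half times background or less, and both bring it to background. She should compare standard, modified and untreated cells by whole mitochondrial genome sequencing, checking positions individually. The modified editor wins if it lowers both the average and the worst site.

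**3. Lower expression will cost half to two-thirds of her target editing. How can she get enough marker?**

She should express the linked editor stably for four weeks or more. T2A alone approaches homoplasmy, but with some editors stray edits remain elevated. Including the ribozyme keeps them minimal and usually gives over 80% marker, though not with every editor. Since normal function matters more here than complete marking, she should use both modifications, resequence after the stable period, and take a well-marked line with background editing elsewhere as her donor.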